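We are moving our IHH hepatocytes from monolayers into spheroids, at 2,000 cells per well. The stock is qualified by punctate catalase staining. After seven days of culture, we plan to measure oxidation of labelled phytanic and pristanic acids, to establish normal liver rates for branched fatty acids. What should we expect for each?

Your quality check follows one protein into the organelle, while your assay relies on others. Where there are separate entry routes, a marker can arrive perfectly although a whole class of enzymes is shut out.

Catalase enters peroxisomes using the PTS1 signal. Phytanoyl-CoA hydroxylase uses PTS2, whose receptor, PEX7, is missing from IHH cells. That evidence comes from one stock, but assume it applies to yours. The cause is probably a deletion, which spheroid culture would not repair. I therefore expect healthy pristanic acid β-oxidation and markedly low phytanic acid α-oxidation, which you would wrongly record as normal for liver. Plasmalogens should be low too.

Stain your stock for thiolase, another PTS2 protein, alongside HepG2 cells. Diffuse thiolase with punctate catalase indicates the selective defect. Build the α-oxidation spheroids from HepG2 instead, and report both rates in pmol per hour per mg protein.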